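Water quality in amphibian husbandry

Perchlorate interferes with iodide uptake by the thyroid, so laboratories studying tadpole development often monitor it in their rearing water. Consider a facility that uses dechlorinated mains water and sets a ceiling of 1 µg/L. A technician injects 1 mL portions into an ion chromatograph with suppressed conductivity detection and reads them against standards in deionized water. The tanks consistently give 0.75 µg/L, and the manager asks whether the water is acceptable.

Spike comparable perchlorate-free water at 1 µg/L, and divide its response by that of an equal deionized-water standard at the same injection volume. Then divide the tank reading by this recovery. Common mains-water anions distort the perchlorate peak, often lowering such readings by 30–50%, however consistent they are. Larger injections and lower concentrations worsen the loss. A recovery of 0.6, for example, would turn 0.75 into 1.25 µg/L, a probable exceedance to confirm by mass spectrometry. The effect is not seen equally in every laboratory, so verify it locally.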